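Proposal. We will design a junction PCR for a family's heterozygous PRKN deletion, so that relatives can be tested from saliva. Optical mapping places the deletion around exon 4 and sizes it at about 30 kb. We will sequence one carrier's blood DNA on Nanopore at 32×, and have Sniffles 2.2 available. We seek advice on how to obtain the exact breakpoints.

Review. Automated callers screen candidates against fixed limits, and true variants that fit poorly can disappear without notice. I considered whether that threatens this aim. Sniffles has a depth filter that can reject a heterozygous deletion when coverage is uneven, even while correctly reporting a smaller one on the other allele. At PRKN, this can make a compound heterozygote appear to be a carrier.

That filter applies only to events over 50 kb. The applicants want the ends of one deletion, independently sized well below that, so it will never face the test.

The standard analysis is appropriate. They should run Sniffles with default settings, take the breakpoints from the call and its supporting reads, and place primers in unique sequence on either side of the junction.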